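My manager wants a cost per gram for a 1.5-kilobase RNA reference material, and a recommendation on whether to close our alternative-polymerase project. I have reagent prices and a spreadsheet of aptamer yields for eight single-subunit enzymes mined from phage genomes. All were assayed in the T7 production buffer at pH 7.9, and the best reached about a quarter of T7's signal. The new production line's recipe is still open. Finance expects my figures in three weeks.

Cost per gram is batch cost divided by usable grams, so my estimate depends directly on those yields. Using the spreadsheet would make every alternative look expensive. Yet polymerases of this kind sometimes peak steeply around pH 6.5, where output can be some two to six times that in T7 buffer. I could end the project over a buffer choice. I need measurements at 6.5 before costing anything, and 7.0 is no substitute because most of the rise may lie below it.

I will request the work in this order.

1. We will verify each promoter against a consensus from several upstream regions in its genome, in case a fixed capsid-gene window shortened it.

2. We will rerun all eight and T7 at pH 6.5 and 7.5, plus 6.0 and 8.0 if affordable. Incubation will be at 37 °C unless an enzyme's origin argues for less.

3. We will replace Tris with 40 mM MES at 6.0–6.5 and HEPES at 7.0–8.0, checking pH at temperature after adding NTPs and magnesium. Running two buffers at one pH will reveal buffer effects.

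4. We will take low but detectable producers through pH 6 to 9 in half-unit increments, extending past any winning edge, and then tune promoter, temperature and magnesium.

5. We will read all samples after dilution into a shared neutral dye buffer, because acidity alters fluorescence. The shortlist will follow best blank-corrected signal divided by T7's best.

6. We will make the actual 1.5-kilobase product and multiply purified mass by its intact fraction from denaturing electrophoresis. If the specification limits double-stranded RNA, we will measure that with a pH-matched T7 control.

Only those usable yields go into my cost model. The evidence for acidic optima is too narrow to promise savings, and extra RNA may prove largely incomplete. If T7 is still cheaper after this check, I can recommend closure. Should production later fix the pH, I will recalculate with yields at that value.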